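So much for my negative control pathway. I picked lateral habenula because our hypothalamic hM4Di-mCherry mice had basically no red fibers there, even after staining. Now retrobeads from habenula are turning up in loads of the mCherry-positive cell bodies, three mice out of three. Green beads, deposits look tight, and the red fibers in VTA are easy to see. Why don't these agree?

My best bet is that the projection is real and hM4Di-mCherry is failing to show it. The receptor fusion often labels distal axons poorly, so a substantial VTA projection can be visible while finer branches elsewhere disappear, even with staining. Beads accumulate in the soma, so a modest terminal arbor can give convincing labeling. Lateral hypothalamic input to lateral habenula is also well established. I would drop it as your negative control for now.

Two other explanations deserve a look in your existing sections:

- The beads may have reached a neighboring target or damaged passing axons. Tight deposits make spread less likely, but check the whole track for involvement of paraventricular thalamus or stria medullaris. If either is involved, repeat with 30 to 50 nl and an angled approach.
- The green puncta could be lipofuscin, particularly in older mice. It appears in several channels and in mice without beads, whereas beads should be much brighter in green. Use confocal stacks to confirm that the puncta lie inside the red cells.

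The most direct test is to inject a Cre-dependent membrane GFP with synaptophysin-mRuby into two or three fresh mice, assuming you are using a Cre line. Keep the same coordinates, wait about four weeks, and examine the full length of the habenula at high magnification, with VTA as your positive control. Branching axons with boutons would confirm that the fusion missed the projection. If you see only passing fibers, suspect bead uptake along the track and cross-check with a small CTB injection. ChR2-assisted slice recording can establish functional connectivity if you need it.

If you planned local CNO infusions, faint mCherry does not guarantee too little receptor to suppress release. Choose a control site that is empty with the better tracer and well away from labeled terminals, and include CNO in mCherry-only mice. Systemic CNO could affect the habenular output as well as the VTA one.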